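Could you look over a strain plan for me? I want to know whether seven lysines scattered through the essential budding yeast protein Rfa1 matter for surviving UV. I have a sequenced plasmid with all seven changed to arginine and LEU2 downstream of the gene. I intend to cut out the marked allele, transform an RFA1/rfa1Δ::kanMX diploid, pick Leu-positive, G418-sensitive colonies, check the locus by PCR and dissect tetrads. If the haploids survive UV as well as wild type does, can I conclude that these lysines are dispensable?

You can draw that conclusion only once you have read all seven codons in the haploids themselves. In budding yeast, a multisite CDC24 allele integrated this way can replace the deletion marker and pass PCR, yet give haploids that are wild type at one or both of the two sites nearest the 5′ end. That is known for one CDC24 fragment design. Whether RFA1 behaves similarly isn't established, but your checks would miss it. Selection and PCR locate the marker, and the plasmid sequence describes only what you put in.

Here is how I would proceed.

1. Transform, screen the markers and run the locus PCR as planned. Regard the positives as candidates with unconfirmed genotypes.
2. Sporulate, dissect and choose the Leu-positive haploids you want to irradiate.
3. Prepare genomic DNA from each one, amplify the entire RFA1 allele and sequence it from end to end. This step matters most, because it tells you which protein the cells actually make.
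4. Compare each sequence with your construct, codon by codon. An integrant with all seven arginines is fine to use. Wherever a lysine remains, that substitution is untested in that strain, however well it survives. Its loss is also no evidence that the lysine is important.
5. If substitutions keep going missing, a workable alternative is to put the complete allele on a centromeric plasmid. Transform the heterozygous deletion diploid, sporulate it, and recover haploids with both the deletion and the plasmid.
6. Sequence the allele from those haploids as well, since this route hasn't been shown to retain substitutions better. You would be giving up the native locus and a fixed copy number, so make a matching control with wild-type RFA1 on the same vector.

Then run the UV series on strains that read as arginine at all seven positions, and base your conclusion on those.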